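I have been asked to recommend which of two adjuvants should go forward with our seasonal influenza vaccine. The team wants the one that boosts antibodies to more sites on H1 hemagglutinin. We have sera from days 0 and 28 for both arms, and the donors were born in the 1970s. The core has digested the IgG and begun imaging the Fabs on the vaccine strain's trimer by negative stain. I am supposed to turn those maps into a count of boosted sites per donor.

Before I count anything, I need to know what these maps can miss. Our donors met older H1 strains first. The vaccine can recall those memory B cells through weak, multivalent binding, but a Fab has to hold on alone through purification. Without rebinding, the surviving fraction is exp(−k_off × t), so a dissociation rate of 0.001 per second leaves about a sixth after half an hour. Extra Fab cannot prevent that loss. An adjuvant that favors recall could therefore rank too low.

The same Fabs may stay on a strain resembling the one that primed them, so I need older antigens from the start.

1. I will get trimeric ectodomains of the vaccine H1, a seasonal H1 from 1977–1986, and one from around 1999.

2. I will pair both bleeds with each antigen separately, making six complexes per donor. Mixed strains would look identical, and without day 0 on the older trimers I would credit the adjuvant with existing immunity.

3. For each complex, I will incubate about 500 µg of digest with 10 µg of trimer for 16–20 hours at room temperature, purify by size exclusion, and stain promptly at about 20 µg/mL, keeping delays equal.

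4. I will collect 100,000–400,000 particles each, estimate occupancy from side views, and separate neighboring sites by three-dimensional classification.

5. I will compare days within each antigen, then count once every site that appeared or increased on any of them. That count goes into the adjuvant comparison.

6. I will check sites found only on older trimers by competition on paired sera and, where possible, by a matching monoclonal's Fab kinetics on both antigens.

Evidence for such misses is thin, and their frequency within H1 is unknown. If microscope time is tight, I will pilot several donors from each arm and keep the antigens that add sites. My recommendation will describe unseen sites as undetected.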